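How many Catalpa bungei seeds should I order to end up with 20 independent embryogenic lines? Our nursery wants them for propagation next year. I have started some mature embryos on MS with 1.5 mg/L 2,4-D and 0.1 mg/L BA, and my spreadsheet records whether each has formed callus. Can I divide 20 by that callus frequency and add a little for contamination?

That would leave you badly short. Your medium tends to give brown callus that dies after transfer, so your frequency may count nothing usable. Change the medium, then budget for three stages.

1. Start in darkness on MS with 1.5 mg/L BA and 0.2 mg/L NAA. Expect a little over half to give green callus, and keep the compact pieces.
2. Grow those under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Slightly under half should turn yellow-green.
3. Put these on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Perhaps one in six will become embryogenic, whereas staying on DKW is unlikely to give any.

The number of explants needed is your target divided by the product of the stage rates. Thus 20 ÷ (1/2 × 1/2 × 1/6) = 480. Counting one explant per seed, order about 500 plus your contamination allowance. These rates rest on a single genotype, so pilot your seed lot and substitute your own.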